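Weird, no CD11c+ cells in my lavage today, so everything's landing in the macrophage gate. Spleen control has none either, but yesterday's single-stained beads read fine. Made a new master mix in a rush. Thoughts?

My bet is that the CD11c antibody got left out of the new mix. Spleen should always have a clear CD11c-high population, so this is technical, and yesterday's beads only show that the antibody and detector worked yesterday.

The quickest test is to add CD11c at your usual dilution to some leftover stained spleen, leave it for 20 minutes at 4°C, wash and rerun. Alongside it, stain one drop of beads with the CD11c vial and another with today's mix, if any remains. The possibilities, in order, are these:

- If the spleen is rescued and the vial's beads are bright, the antibody was omitted or overdiluted. Add it to the remaining lavage samples and rerun them.
- If the mix gives unexpected signal in another channel, you may have grabbed the wrong conjugate, or CD11b instead of CD11c. Check the vials you used, then stain spare cells with a fresh mix, since a wrong antibody won't wash off.
- If fresh beads are negative too, rerun yesterday's beads. If those are now dark, check the laser, detector settings and instrument QC. If they're still bright, suspect the vial and try another.
- If the raw signal is there but vanishes after compensation or unmixing, correct the matrix or channel assignment. You won't need to restain.

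Restaining works best on unfixed cells kept cold today. If they're already fixed, try it on the spleen first, as fixation can alter binding.

If there are no cells left, don't report today's macrophage gate as it stands, because it includes DCs. You can still recover large macrophages as F4/80-high CD11b-high cells. If you have CD115 and MHCII in the panel, they will give a rough split of small macrophages from DCs, which you can compare with an earlier good run. Report it as approximate, since some probable DCs in resting lavage also carry CD115 and will be counted as macrophages.

For the next mix, move each vial to a second rack as you add it, and run the spleen before staining the lavages.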